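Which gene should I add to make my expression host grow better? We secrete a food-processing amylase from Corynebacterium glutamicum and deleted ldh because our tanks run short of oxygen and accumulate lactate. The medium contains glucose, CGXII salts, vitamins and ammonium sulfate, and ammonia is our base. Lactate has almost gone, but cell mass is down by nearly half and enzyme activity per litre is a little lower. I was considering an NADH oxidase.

Try urea before cloning anything. Your recipe lacks it, and a Δldh growth defect under oxygen limitation can largely disappear when it is supplied. Making less lactate reduces automatic ammonia dosing. Urea provides nitrogen, and its CO2 may also help cells reoxidise NADH through succinate formation. Which effect matters is unknown, so leftover ammonium does not exclude a benefit.

Set up both hosts with 0 and 5 g/L filter-sterilised urea, in replicate, on top of the usual ammonium sulfate. Use identical fill volumes, stirrer speeds and gas flows, and connect an acid pump because pH may rise initially. Track growth, glucose, base use, ammonium, succinate and acetate.

Meanwhile, divide activity per litre by dry biomass per litre at the same sampling time. Your mutant leads on that measure and still makes useful amounts, so keep it. If growth returns, compare the hosts in fed-batch with urea in both, judging enzyme titre, yield and volumetric productivity.

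Support for this is limited and does not cover secreted proteins, so check several aeration levels too.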